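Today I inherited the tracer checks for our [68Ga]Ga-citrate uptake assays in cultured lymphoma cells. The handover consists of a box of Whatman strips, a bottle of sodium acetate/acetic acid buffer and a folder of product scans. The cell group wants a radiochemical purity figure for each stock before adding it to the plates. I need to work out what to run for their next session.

First I must move the assay to iTLC-SG and run bare generator eluate beside the product. With acetate on paper, free gallium can give one peak around Rf 0.2 and another around 0.95, underneath the citrate. The old figures could therefore be too generous, and a folder of product scans cannot tell me by how much.

On iTLC-SG in acetate, I expect eluate at about 0.1 and product at about 0.9. Reports from different labs are mixed, so I want to see for myself that the eluate gives one peak and leaves the product zone blank. I will put eluate on a Whatman strip as well, to learn whether ours has the problem.

Once the controls pass, I will split each scan near 0.5, correct for background and decay, and give the cell group 100 × product counts / all counts.

That still leaves me unable to distinguish colloid from free gallium. I therefore need another iTLC-SG strip in acid-citrate-dextrose solution A, where colloid alone stays behind. I will record its percentage separately, without deducting it again.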